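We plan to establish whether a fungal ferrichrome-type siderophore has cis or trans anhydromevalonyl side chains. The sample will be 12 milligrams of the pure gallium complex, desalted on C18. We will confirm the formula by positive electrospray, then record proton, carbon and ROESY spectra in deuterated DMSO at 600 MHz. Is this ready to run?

You are distinguishing isomers while they are bound to a metal, so it is fair to ask whether your measurement can see the difference in that form. With fragmentation this can be a real obstacle. The cis and trans iron complexes give similar MS/MS spectra, and someone with only micrograms has to remove the iron to obtain distinct patterns.

That difficulty arises only when the assignment rests on fragments. Yours uses the mass spectrometer just for the formula, and twelve milligrams of a diamagnetic gallium complex is ample for NMR, which reports directly on which protons lie close together.

Go ahead as written. Assign the side-chain signals, then read the geometry from whether the vinyl proton shows its strong ROESY contact to the methyl group or to the allylic methylene.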